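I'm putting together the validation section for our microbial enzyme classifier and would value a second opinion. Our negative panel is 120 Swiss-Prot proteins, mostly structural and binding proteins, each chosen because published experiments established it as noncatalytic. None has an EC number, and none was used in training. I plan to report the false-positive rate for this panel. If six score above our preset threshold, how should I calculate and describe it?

What matters here is that experiments decided which proteins entered your panel. Each negative label has direct evidence behind it, so an enzyme call on any of them is a model error.

Things would be different had you collected proteins simply because their EC and catalytic-activity fields were empty. Among well-annotated microbial Swiss-Prot entries gathered that way, only about 60% have support for a noncatalytic role, and some have current annotations indicating catalysis. Such a set needs grading by its current records, and predictions compared across grades, before its rate can be read as error on true nonenzymes. None of your labels rests on an empty field, so you can skip that work.

Keep the preset threshold, count the panel members above it, and divide by the panel size. Six out of 120 would give a false-positive rate of 5%, or a specificity of 95%. Give the counts, cite the experiments used to select the proteins, and report 5% as the false-positive rate on your experimentally established noncatalytic panel.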